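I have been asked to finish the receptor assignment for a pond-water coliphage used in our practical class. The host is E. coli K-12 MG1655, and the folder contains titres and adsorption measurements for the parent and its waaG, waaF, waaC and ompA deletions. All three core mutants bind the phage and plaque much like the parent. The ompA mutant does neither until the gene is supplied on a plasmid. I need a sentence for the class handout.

Can I take those sensitive core mutants at face value? I would hesitate with a smooth parent, because shortening its core also strips off O-antigen and may uncover a protein the phage could not previously reach. That would call for a branch deletion that preserves O-antigen. But MG1655 already makes no O-antigen, so these deletions had no such covering to remove. The ordinary comparison holds, and adsorption and complementation both support it. I will write that infection of MG1655 requires OmpA and does not require the core sugars we removed.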